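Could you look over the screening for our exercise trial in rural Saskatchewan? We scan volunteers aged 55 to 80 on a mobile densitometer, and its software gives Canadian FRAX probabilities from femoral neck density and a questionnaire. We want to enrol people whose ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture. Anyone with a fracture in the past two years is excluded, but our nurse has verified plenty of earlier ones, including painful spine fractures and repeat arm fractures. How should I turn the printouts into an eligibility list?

Join the nurse's records to the printouts first. The scanner's FRAX treats prior fracture as yes or no, which understates risk after old vertebral or repeated fractures, so you would turn away suitable volunteers.

Tally separate, clinically diagnosed low-trauma fractures, ignoring the skull, neck, hands, ankles and feet. Check that anyone with at least one was entered as yes.

For a tally of two or more, multiply the major fracture figure by 1.3 and the hip figure by 1.7. Spine involvement adds nothing further. If the only fracture is a clinical vertebral one, multiply just the major figure by 1.3. Leave all other printouts alone, including those for a single hip fracture.

Then decide eligibility. A volunteer with old forearm and humerus fractures printed at 14% and 1.9% becomes 18.2% and 3.2%, and qualifies on hip risk.

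Write this into the protocol and retain both sets of values. The factors lack external validation, the 1.7 is approximate, and they are not established for symptomless vertebral fractures seen only on imaging.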